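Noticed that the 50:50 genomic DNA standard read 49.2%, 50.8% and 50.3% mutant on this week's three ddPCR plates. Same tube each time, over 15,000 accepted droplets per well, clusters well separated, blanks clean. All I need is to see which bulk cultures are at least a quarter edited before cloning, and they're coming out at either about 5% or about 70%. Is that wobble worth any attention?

No, that's ordinary counting noise. With around 15,000 droplets at typical loading, you'd expect a 50:50 sample to vary by about half a percentage point to a point, and your cultures are at least 20 points from the cutoff. Keep the same standard on each plate and go ahead with cloning the 70% cultures.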